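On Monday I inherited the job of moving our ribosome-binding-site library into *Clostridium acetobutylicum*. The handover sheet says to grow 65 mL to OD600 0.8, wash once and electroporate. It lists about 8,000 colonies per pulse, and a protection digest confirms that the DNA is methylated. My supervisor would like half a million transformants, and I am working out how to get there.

That would take over sixty pulses, so I need more receptive cells. I suspect OD600 0.8 is too late. I will catch the culture at 0.2–0.25 and grow 320 mL to compensate, resisting the urge to wait for a bigger pellet. After two washes in icy anaerobic sucrose-phosphate buffer, everything goes into 1.6 mL, with DMSO added to 10% so that I can try freezing leftovers.

This could buy several orders of magnitude. Since reports from different groups disagree, I will first run the empty vector through both procedures with identical recovery.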